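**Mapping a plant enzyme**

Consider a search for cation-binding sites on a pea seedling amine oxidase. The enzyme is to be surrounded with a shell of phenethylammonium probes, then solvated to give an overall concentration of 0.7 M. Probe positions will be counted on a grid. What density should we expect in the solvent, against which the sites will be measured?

Nominal concentration describes the background only when probes mix evenly, and charge does not guarantee that. Protonated isoindoline, started as a shell near 1 M in GAFF2/TIP3P, remains uneven. For phenethylammonium, this is a risk to test before expecting a flat 0.7 M.

Simulate it for about 20 ns at that concentration, randomly dispersed in water with counterions alone. Should clusters endure, first try a chargeless ring-centre dummy atom acting only between probes (Rmin = 12 Å, ε = 0.0001 kcal/mol), comparing runs that differ in nothing else. Otherwise, retain the original probe. Either way, start the enzyme simulation dispersed and verify its background before scoring sites.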